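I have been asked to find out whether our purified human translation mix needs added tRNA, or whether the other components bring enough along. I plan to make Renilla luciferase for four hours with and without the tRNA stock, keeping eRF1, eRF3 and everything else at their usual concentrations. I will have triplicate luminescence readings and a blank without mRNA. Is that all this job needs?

I would distrust light alone if I were removing release factors. Long reactions then stay nearly as bright, with some product shifted into slower bands, and since labs disagree on this, I would check mine with a blot too. But both factors stay in every tube, and I am varying tRNA. Without tRNA, translation essentially stops, so activity answers my question directly. I will subtract the blank and compare the triplicates. If omitting the stock brings the signal near background, I will record that the mix needs added tRNA.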